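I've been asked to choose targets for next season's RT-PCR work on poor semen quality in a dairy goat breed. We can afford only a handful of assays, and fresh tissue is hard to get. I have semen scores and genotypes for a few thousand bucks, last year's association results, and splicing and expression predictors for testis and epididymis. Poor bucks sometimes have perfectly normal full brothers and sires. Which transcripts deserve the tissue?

My choices will only be as good as the scan behind them. Last year's was additive, and these families could reflect recessive alleles, whose signals that coding dilutes. I could spend the budget having missed the main locus.

At first, dosage predictors seem incompatible with recessive statistics. But a carrier can missplice some transcripts and still make good semen, so the weights and the recessive test can mark the same haplotype. S-PrediXcan accepts summary z-scores, which lets me substitute recessive ones. Regressing semen scores on predicted splicing would just be additive again.

I'll rerun the relationship-adjusted model with 1/0/0 and 0/0/1 wherever tested homozygotes exceed about 0.5%. Each variant gets its better coding, with 1/0/0 signs reversed. Where these peaks are stronger, the unthresholded statistics go into S-PrediXcan and coloc.abf for both tissues.

Assays go to Bonferroni-significant targets with PP.H4 above 0.8 in either tissue, provided conditioning on the colocalized variant flattens the peak. Evidence for this approximation is thin, so I'll check off-peak inflation before ordering primers.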